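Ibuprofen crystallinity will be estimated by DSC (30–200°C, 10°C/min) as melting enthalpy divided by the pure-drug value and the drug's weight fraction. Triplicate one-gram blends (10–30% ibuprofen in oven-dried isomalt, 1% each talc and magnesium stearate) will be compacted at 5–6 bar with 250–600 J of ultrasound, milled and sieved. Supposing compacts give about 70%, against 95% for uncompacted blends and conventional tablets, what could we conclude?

Your calculation measures crystalline drug per gram of drug assumed present, so the question is whether anything besides lost crystallinity could remove a quarter of the signal.

Decomposition is one candidate, but it would have to destroy about 25% of the ibuprofen. Even partial absorption of 250–600 J could melt the drug and soften the isomalt, yet ibuprofen tolerates brief heating well above its melting point, and a dry compact offers little opportunity for cavitation chemistry. Degradation on that scale is unlikely.

Physical loss deserves a check too, since molten drug can squeeze out and sieving can separate drug from filler. A nominal 20% sample would have to contain only about 15%. That is unlikely if you recover nearly all the compact and powder, but possible if you keep a narrow sieve cut. An HPLC assay of the powder used for DSC settles both concerns.

Drying the isomalt removes its overlapping dehydration endotherm, while the 95% controls show that the excipients and ordinary compression cost little signal.

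You could reasonably conclude that ultrasound compaction, followed by your milling, lowers DSC-apparent crystallinity by about 25 percentage points, most likely because some drug melts and remains disordered or finely dispersed in the matrix. Mill the controls identically to attribute this to ultrasound. The result would not establish a molecular solid solution or a lasting change. Amorphous ibuprofen recrystallises readily, so record the time since compaction and confirm by X-ray diffraction, both fresh and after storage.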